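Someone converting rat fat stromal cells into myelin-forming cells would naturally assume that O4, a classic marker of that lineage, signals success. Yet the factor Sox10 alone induces O4 in flat, incompletely converted cells. Counting it flatters poor recipes, and a second marker combined with cell shape is a better guide.

A worm geneticist might likewise expect a germline promoter to confine a transgene to the germline. Expression can nevertheless appear in the intestine, possibly driven by the gene's introns, so an effect assigned to one tissue could come from another.

In each case, exclusivity observed in one context has been assumed in a second.

Consider a worked case.

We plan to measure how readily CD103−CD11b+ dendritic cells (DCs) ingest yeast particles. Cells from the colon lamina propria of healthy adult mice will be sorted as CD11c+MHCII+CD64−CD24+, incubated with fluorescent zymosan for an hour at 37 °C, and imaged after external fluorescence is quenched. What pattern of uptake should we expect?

A behaviour is to be attributed to cells known only by a staining rule. Any other cells that meet the rule will lend their behaviour to the group. Like the O4-positive flat cells, certain colonic macrophages meet this one, since they express CD24 and lack CD64, F4/80, CD88 and CX3CR1. They ingest zymosan readily, whereas the DCs do so weakly. Expect an avid, vacuolated minority that raises the mean and could be misreported as highly phagocytic DCs.

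The way to separate them has to be learned for this tissue. About 30% of the gate expresses CD14, including both the macrophages and a true DC subset. CD64 exclusion keeps the former, and CD14 exclusion loses the latter. Stain for CD14 and CD26 together, and assay three fractions: CD14−CD26+ DCs, CD14+CD26+ DCs and CD14+CD26− macrophages. Report DC uptake from the first two only.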